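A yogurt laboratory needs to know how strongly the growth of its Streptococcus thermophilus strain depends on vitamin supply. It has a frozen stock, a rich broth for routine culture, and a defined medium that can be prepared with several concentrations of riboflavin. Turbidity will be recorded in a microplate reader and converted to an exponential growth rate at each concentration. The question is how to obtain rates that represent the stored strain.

Turbidity adds together all the cells present. If a fraction f grows at rate m and the rest at rate w, the slope of ln(OD) is (1 − f)w + fm. It represents a slower parent only while f stays small.

During g parental doublings, the odds f/(1 − f) multiply by 2^(sg), where s = m/w − 1. Enrichment is therefore exponential in generations. These are approximately log2(final OD/starting OD), summed over every defined-medium step. An assay from 0.05 to 0.8 contributes four, while a customary adaptation overnight and subculture can add ten or more.

In *Streptococcus agalactiae*, one to three defined-medium overnights can enrich mutants of the fatty acid synthesis repressor FabT, an effect not seen in Todd Hewitt broth. That evidence is limited to one background and recipe, so for *S. thermophilus* the following steps are precautions.

1. To keep g small, which matters most, preculture at least three colonies separately in rich broth. Todd Hewitt serves for *S. agalactiae*, and lactose M17 is usual here. After one overnight, regrow to OD600 0.4 and retain pellets.
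2. To limit carryover, wash twice in riboflavin-free medium. Inoculate at 0.05, with a riboflavin-free control.
3. Because cells must still adjust, ignore one or two doublings, fit the log-linear region, and state lag separately. If the slope never settles, add only two or three same-day doublings in defined medium beforehand.
4. Because g is never zero, sequence *fabT* from whole inoculum and endpoint populations. At a double peak, f is roughly M/(M + W), using mutant and wild-type heights. Variants below about 15–20%, and changes in other genes, can be missed.
5. Because mutations persist while adjustment resets, retest late or discordant cultures after regrowth in rich broth.

To learn whether adaptation is acceptable for this strain, sequence triplicates after one and three passages in both media, preferably across the genome. If long passaging is essential, carry untreated parental controls alongside and sequence their genomes too.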